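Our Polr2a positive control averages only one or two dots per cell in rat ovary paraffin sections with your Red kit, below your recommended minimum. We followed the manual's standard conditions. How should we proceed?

Run a small pretreatment comparison, adding Ppib and dapB. Underdigestion is the first thing to address, especially if fixation exceeded about 32 hours, but Polr2a is a low expressor and your RNA may be usable. Confirm that the probe is for rat, and score healthy granulosa cells at 40x, since stroma and atretic follicles can pull the average down. If their nuclei are dark and crowded, they may hide some dots, so check the same slide through a TRITC/Cy3 filter, where the red product fluoresces, against dapB at identical settings.

On fresh 5 µm sections, compare the standard 15 minutes of retrieval and 30 minutes of Protease Plus with 30 and 30, then 15 and 45. Verify that retrieval stays at 98 to 102°C and protease at 40°C. Include a control cell pellet slide with its matching probe.

If signal improves, use the mildest condition giving at least four dots per cell, with dapB below one dot per ten cells. If your original nuclei look hollow or ragged, try 15 minutes of protease instead.

Weak staining in the pellet points to the run. Check reagent dates, mix Fast Red just before use, and dry slides at 60°C before mounting in EcoMount, because alcohol dissolves the signal.

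If the pellet works but both ovary positive controls stay weak, suspect degraded RNA and switch to blocks fixed promptly in 10% neutral buffered formalin for 16 to 32 hours. If Ppib passes and only Polr2a remains low, proceed with moderately or highly expressed targets, interpreting negatives for rare transcripts cautiously.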